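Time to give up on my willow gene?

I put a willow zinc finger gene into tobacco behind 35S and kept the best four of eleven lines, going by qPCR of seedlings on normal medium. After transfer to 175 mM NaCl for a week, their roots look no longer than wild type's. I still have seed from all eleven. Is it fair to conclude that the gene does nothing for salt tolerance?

Best answer: Not yet, because you haven't shown that the transcript was there during that week. Salt can sharply reduce even a 35S-driven message, and any protection may vanish with it.

Repeat the transfer with all eleven lines and wild type, moving half to 175 mM NaCl and half to fresh normal medium. Sample roots during the scoring week, with a minimum of three separate pools per group. Using references that salt leaves unchanged, work out ΔCt = transgene Ct − mean reference Ct. The share remaining is 2^−(salt ΔCt − normal ΔCt).

Now reorder the lines by salt ΔCt, lowest first, and retest the leaders. If they express strongly on salt and still match wild type, your negative result carries much more weight.

If expression falls beyond replicate noise across lines, the question remains open. An unrelated reporter with the same promoter and terminator helps locate the cause. If the reporter holds up, look for sites complementary to tobacco's stress-induced microRNAs, disrupt them synonymously, and compare new lines, old lines and wild type on both media. Support for recoding comes from a single gene, so try it only after seeing a drop.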